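In two-photon imaging of undifferentiated keratinocytes, amplitude-weighted mean lifetime in the NADH channel rises from about 1 to 1.5 ns as excitation moves from 725 to 810 nm. The usual analysis assigns fast decay to free NADH and slow decay to bound NADH, so wavelength alone can make the same cells look metabolically different, even when two exponentials fit well.

**What causes the rise?**

Keratin likely supplies part of the slow signal. In solution, its emission overlaps that of NADH, and its 1.5 ns lifetime falls within the range for bound NADH. Its filaments also overlap mitochondria in images. An untested alternative is bound NAD(P)H, with another emitter dominating at longer wavelengths.

**How do I check my cells?**

For keratin-rich samples, image the same fields at 725, 750, 780 and 810 nm, matching power and pulse width and collecting similar photon counts. Include fibroblasts in the same buffer, and repeat 725 nm last to detect photodamage.

A rise only in your cells flags the problem without identifying the emitter. A rise in both, or a flat value near 1.5 ns, is inconclusive, so assume interference. If lifetime stays short and flat, keep the usual analysis at 725–750 nm, although constant interference remains possible.

**What if they are affected?**

First try one excitation wavelength within 720–750 nm, below any rise, and collect near 470 nm. In roughly equimolar solution with free NADH, keratin lengthens mean lifetime only from about 780 nm. Better metabolic estimates in cells are not established, so report free-to-bound ratios as apparent.

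Take care when samples differ in keratin abundance. Silencing keratin 5 or 14 shortens mean lifetime even at 725–750 nm. That could reflect lost keratin fluorescence or altered metabolism, so silencing neither identifies the emitter nor supplies a correction.

**How widely does this apply?**

The rise is established in neonatal human keratinocyte monolayers, while dermal fibroblasts show no such clear rise. Its onset probably depends on fluorophore concentrations. Do not assume that skin, differentiated keratinocytes or other epithelia are unaffected.

**When is the usual interpretation right?**

It holds in purified NADH–enzyme solutions whose enzyme-only blank is dark. The direction of a lifetime change minutes after a respiratory inhibitor, in the same cells at one short wavelength, also reflects metabolism, because keratin abundance barely changes. For comparisons across cell types or long treatments, run the sweep, try short excitation and confirm metabolic differences independently, for example by oxygen consumption.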